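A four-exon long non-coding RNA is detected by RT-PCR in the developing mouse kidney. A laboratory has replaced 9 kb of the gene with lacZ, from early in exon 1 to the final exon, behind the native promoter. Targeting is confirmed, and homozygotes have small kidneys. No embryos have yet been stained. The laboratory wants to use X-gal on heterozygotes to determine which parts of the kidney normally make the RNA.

The usual reading equates blue tissue with expressing tissue, but this assumes that the edited locus behaves like the original. Consider how each observation arises.

A loss-of-function phenotype requires only that something necessary was removed. Blue stain requires that the remaining DNA drive transcription, that the new transcript be processed and translated, and that the staining chemistry work. The phenotype therefore cannot establish reporting. Nor can the promoter, because transcription or processing might depend on deleted parts of exon 1 or intron 1. Such reporter failure is documented only at Hotair, and its mechanism is untested.

A blank kidney thus has three explanations: failed chemistry, absent RNA or a faulty allele. The procedure follows from separating them.

1. Stain about five heterozygotes near embryonic day 12.5 for up to 24 hours, with wild-type littermates for background.
2. Include a proven lacZ line to test the chemistry.
3. Probe stage-matched wild types in situ. If RNA is absent, try other ages.

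Matching patterns validate the reporter. If chemistry and RNA both check out but heterozygotes stay blank, suspect the allele. Reserve it for phenotyping, and map with the probe or a replacement starting in exon 2.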